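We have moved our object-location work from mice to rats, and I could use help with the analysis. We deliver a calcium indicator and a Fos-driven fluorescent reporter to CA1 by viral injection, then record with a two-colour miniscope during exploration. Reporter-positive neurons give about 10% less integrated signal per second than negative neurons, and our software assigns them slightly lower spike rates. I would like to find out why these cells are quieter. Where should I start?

Start by establishing whether they are quieter. In mouse slices, Fos-induced CA1 pyramidal neurons produce less calcium signal for each spike, while looking much like their neighbours in kinetics and intrinsic physiology. Software that treats all cells alike probably undercounts them, so a tie would suggest more or differently patterned firing, and a deficit is ambiguous. This evidence is narrow and may not extend to rats or your reporter.

1. Prepare slices from rats injected exactly as your experimental animals were.
2. Image nearby positive and negative cells while driving counted single spikes and bursts in current clamp.
3. Divide the positive cells' integrated ΔF/F per spike by the negative cells' value to get g.
4. Provided signal grows roughly in proportion to spike count, estimate the positive-to-negative firing ratio as 0.9/g, with uncertainty calculated across rats.

Your conclusion turns on whether g lies above or below 0.9. Above it, the positive cells do fire less. Below it, they fire more despite their weaker signal. If the interval for the firing ratio includes 1, leave the direction open.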